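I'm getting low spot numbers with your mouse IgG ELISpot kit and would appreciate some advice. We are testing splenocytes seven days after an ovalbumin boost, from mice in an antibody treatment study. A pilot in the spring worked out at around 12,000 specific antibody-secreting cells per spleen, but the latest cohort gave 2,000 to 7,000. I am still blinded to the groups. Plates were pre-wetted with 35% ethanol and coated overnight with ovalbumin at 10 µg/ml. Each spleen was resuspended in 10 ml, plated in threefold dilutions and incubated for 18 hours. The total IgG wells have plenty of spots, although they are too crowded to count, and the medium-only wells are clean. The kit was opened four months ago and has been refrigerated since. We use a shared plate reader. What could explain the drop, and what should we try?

The drop may be real, since the treatment could reduce responding cells or spleen size. Your controls show that detection works, although crowded wells can hide reduced sensitivity.

- Compare cells per spleen and spots per million with the pilot. Normal frequency with fewer cells points to smaller spleens or poor recovery.
- Finalize the counts, then ask an unblinded colleague whether the control mice match the pilot. If so, treatment is the likely cause.
- If controls are also low, run a serum anti-OVA ELISA. Low titres suggest checking the immunization, while normal titres favour checking cell viability and using fresh coating antigen.
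- Reread the pilot plate, if you kept it, in case the shared reader's settings changed.

Next run, include an untreated immunized mouse and plate total IgG wells at 2,000 to 20,000 cells. If those spots are faint, compare fresh conjugate and substrate.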